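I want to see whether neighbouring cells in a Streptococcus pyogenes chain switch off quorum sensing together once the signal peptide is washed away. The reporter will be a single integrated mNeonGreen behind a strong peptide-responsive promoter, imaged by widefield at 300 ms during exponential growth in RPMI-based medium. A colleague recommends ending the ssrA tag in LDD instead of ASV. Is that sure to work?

Yes, LDD keeps growing cells visible. In the S. pyogenes strain where this is known, they are only slightly dimmer than untagged cells under conditions like yours, while ASV cells can barely be seen. And yes, the signal fades, with cultures losing about half within three hours of translation stopping. That also rules LDD out as a stable control.

What has not been shown is that each cell dims at the culture's rate and remains visible after a real shutdown, and your comparison of neighbours depends on that.

Make spectinomycin-sensitive LDD, untagged and promoterless strains at your integration site. Grow them with peptide, and at OD620 0.2 give each either 100 µg/mL spectinomycin or water. Measure individual cells then and in fresh samples after three hours. Look for blocked LDD cells at about half brightness, still above the promoterless cells, with little change in blocked untagged cells.

Go ahead with LDD if that check and one peptide washout both succeed. Look only for differences lasting hours, and image untagged chains alongside to account for dimming by division.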